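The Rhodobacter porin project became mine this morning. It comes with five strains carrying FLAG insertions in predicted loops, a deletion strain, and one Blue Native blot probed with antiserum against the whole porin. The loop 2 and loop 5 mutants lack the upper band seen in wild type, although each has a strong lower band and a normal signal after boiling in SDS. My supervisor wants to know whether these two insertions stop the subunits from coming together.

Those strong lower bands make the antiserum look trustworthy, but they prove only that it binds the small form. It could still miss an oligomer that is rare or whose remaining epitopes are tucked away. The boiled samples cannot settle that.

So I need two more kinds of evidence. First comes anti-FLAG beside the antiserum, on twin native blots from a single extraction, after checking localization and solubility. I will run wild type, the deletion and a functional FLAG strain, and try a dilution series, since our SDS dilution may be much too weak.

Second comes function, because FLAG detection could fail as well. I will test complementation and collect at least 100 bilayer insertions per mutant across at least three membranes, using deletion fractions as background.

An authentic upper band with either antibody means some assembly. Normal conductance alone leaves the question open, particularly if single subunits conduct. Only small forms with both probes, together with correspondingly changed function, would let me tell my supervisor that assembly or stability is impaired.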